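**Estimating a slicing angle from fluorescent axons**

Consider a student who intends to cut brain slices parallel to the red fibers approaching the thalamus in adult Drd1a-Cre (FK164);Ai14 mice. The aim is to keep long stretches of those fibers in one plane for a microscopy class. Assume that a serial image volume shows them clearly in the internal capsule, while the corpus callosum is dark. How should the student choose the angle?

The angle can be measured directly from the reporter volume. Align the images to standard anatomical axes and follow several labeled bundles through the region of interest. Mark two points along a straight stretch of each. In the viewing plane that contains the stretch, its angle to a reference axis is the arctangent of the displacement across that axis divided by the displacement along it. Use physical distances, since section spacing and pixel width usually differ.

A different question would call for more evidence. If the student wished to conclude that these neurons send nothing across the midline, the dark callosum would be inadequate, because Cre-dependent viral GFP labels callosal axons in this line. Viral tracing belongs in studies whose conclusions depend on something being absent.

Here, the objects to be preserved are the visible red fibers themselves, and no empty region enters the calculation. The student should average the bundle angles, block the brain to match, and cut the slices.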